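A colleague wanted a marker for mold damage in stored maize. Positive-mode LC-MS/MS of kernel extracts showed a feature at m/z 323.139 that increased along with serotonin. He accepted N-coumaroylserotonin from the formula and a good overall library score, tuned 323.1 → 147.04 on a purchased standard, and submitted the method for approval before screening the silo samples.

Approval should wait until he identifies the acyl ion in the kernel spectrum. His evidence also fits an isomer with one oxygen moved to the amine half. Beer from Fusarium culmorum-infected malt can contain such a compound, giving cinnamoyl at 131.050 instead of coumaroyl at 147.044, which his transition would miss. Maize may contain genuine coumaroylserotonin, so he should also spike an extract with the standard. Coelution and a native 147.044 ion support his method. A separate native peak giving 131.050 calls for dropping the name and optimizing 323.1 → 131.05 on kernel extract.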